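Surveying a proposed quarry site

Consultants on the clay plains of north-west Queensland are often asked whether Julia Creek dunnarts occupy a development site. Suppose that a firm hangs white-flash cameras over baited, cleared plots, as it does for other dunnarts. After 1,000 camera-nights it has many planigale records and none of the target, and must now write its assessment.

A blank survey is informative only if it would probably have found a resident population. That probability belongs to one species paired with one method. Neither success with relatives nor photographs of smaller animals show that the target will come under the camera.

First obtain p, the target's independent detections divided by working trap-nights, using the same setup at occupied sites. The chance of at least one detection in n trap-nights is then

P = 1 − (1 − p)^n.

For Julia Creek dunnarts, expect very roughly one detection per 2,000 nights from these cameras, and one per 200 from box traps. The firm therefore had only about a 40% chance of success. Its assessment should give that figure, draw no conclusion about absence or rarity, and call for box trapping across several locations and sessions. If plague rats are filling the traps, however, cameras may do better.

These rates have a narrow basis and do not extend to infrared or drift-fence cameras. Research groups have had mixed results, so verify them by alternating the two methods on an occupied grid nearby.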